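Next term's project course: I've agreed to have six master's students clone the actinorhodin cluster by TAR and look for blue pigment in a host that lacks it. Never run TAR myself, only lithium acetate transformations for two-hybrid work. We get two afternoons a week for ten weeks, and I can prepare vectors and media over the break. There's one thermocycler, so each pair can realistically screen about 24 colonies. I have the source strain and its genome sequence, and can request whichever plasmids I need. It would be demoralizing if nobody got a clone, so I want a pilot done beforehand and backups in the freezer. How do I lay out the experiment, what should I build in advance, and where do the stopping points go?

Run the whole thing once over the break, freezing every intermediate so any pair can rejoin after a failure. Allow six to eight weeks. Request pCAP03, yeast VL6-48N, ET12567, the helper ET12567/pUB307, and S. coelicolor M1146 or M1152. Avoid ordinary S. lividans, which has its own act cluster.

Build and sequence the vector with 1 kb arms flanking the roughly 22 kb cluster, as the usual 50 bp hooks sometimes capture nothing. Long arms won't fit between the ADH1 promoter and URA3, so put them on either side of the whole cassette, in genomic orientation. Linearise at a unique PmeI site in a short linker between promoter and gene. Reclosed vector then still dies on 5-FOA, which matters with only 24 colonies per pair. The hit rate is hard to predict, so measure it in your pilot.

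Prepare genomic DNA cut just outside the arms, and test your 5-FOA plates. Spheroplasting is the unfamiliar step, so practise Zymolyase timing with a circular plasmid. Use about 0.5 µg linear vector and 1 to 2 µg genomic DNA per capture.

Use weeks 1 and 2 for DNA preparation, 3 for transformation, 4 and 5 for screening or a repeat, and 6 for E. coli rescue and digests. Do triparental conjugation in week 7, restreak in 8, and score pigment on R5 against empty vector in 9, leaving 10 spare. Start cultures yourself, as transformation fills an afternoon.

If the pilot gives fewer than one positive in ten, screen pools of four, or have students assemble overlapping PCR fragments.

Pause at refrigerated yeast patches, frozen DNA, glycerol stocks or spores, but never midway through spheroplasting. Bank positive yeast, verified plasmid, donor and producer spores. Actinorhodin is red when acidic, so try ammonia fumes in a hood before calling a plate negative.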